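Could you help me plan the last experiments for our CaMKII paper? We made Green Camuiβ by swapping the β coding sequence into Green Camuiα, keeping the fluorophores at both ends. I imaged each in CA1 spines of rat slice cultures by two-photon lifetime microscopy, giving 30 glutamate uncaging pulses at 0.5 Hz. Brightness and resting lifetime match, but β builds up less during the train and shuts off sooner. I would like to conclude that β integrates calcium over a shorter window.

First find out whether your β sensor forms holoenzymes. Tagging both ends preserves α assembly, but appears to leave much of β in smaller species. CaMKII stays active through phosphorylation between neighbouring subunits, so poor assembly should produce both the weak buildup and the quick shutoff. Matching brightness and resting lifetime cannot exclude this, and normalizing cannot correct it.

1. Size both sensors, since this matters most. Express each sensor and a singly tagged reference for each isoform separately in HEK293 cells for two days. Sonicate in buffered saline, ultracentrifuge, and run the supernatants on Superose 6, detecting GFP at 475 nm excitation and 507 nm emission. Compare the peak area near the reference with that of later, smaller species. Exclude cleavage on a denaturing gel.

2. Cross-check the lysates by fluorescence correlation spectroscopy, including a monomeric control. Fit G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], where T is diffusion time and w and z are the lateral and axial focal radii measured with beads. With two-photon excitation, D = w²/(8T). Expect roughly 10 µm²/s for holoenzymes and 60 for truncated monomers, but rely on your controls, and remember that one value can hide a mixture. Coexpress increasing proportions of untagged subunits to probe coassembly.

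3. Image mutants. Disabling calmodulin binding should abolish the response, while T286A in α or T287A in β should speed decay. If β already decays like T287A, it may lack sustained activity.

4. If assembly is abnormal, change linkers, move tags or add untagged subunits, then size and image again. A difference that vanishes with restored assembly points to an artefact. Calibrate amplitudes separately.

The evidence for the β defect comes from cell-line lysate. Endogenous subunits might partly repair it in your neurons, and the isoforms may truly differ. For now, describe a difference between sensors and name assembly as a possible cause.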